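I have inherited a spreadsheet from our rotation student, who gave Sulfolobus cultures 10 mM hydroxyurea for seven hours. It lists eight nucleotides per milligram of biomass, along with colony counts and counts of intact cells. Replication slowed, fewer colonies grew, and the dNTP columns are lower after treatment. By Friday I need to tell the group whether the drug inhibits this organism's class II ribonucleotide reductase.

A quick "yes" could mistake death for inhibition, since emptied cells still weigh something. If the reductase is spared, I expect unused dNTPs to build up, perhaps two- to threefold against NTPs, although dCTP may drop. I will first check summed NTPs per intact cell. If they are stable, I will divide each dNTP by that sum and compare treated with untreated. If they shift, I will use dNTPs per intact cell, because extra NTPs can also imitate shortage. Published patterns disagree, so I must examine all four myself.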